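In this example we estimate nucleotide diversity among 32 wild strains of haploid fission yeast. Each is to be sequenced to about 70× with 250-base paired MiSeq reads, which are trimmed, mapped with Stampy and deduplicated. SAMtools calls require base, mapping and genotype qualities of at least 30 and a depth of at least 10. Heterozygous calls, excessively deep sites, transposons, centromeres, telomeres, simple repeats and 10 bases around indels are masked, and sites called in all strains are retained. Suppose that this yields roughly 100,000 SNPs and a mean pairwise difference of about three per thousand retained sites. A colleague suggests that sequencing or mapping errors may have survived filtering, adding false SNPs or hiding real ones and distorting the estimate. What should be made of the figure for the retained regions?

It helps to work out how many errors your colleague's suggestion would need. If you retain roughly 10 to 11 million sites, three differences per thousand means about 30,000 differences between a typical pair. Inflating that by even 10% would take around 1,500 private false calls per strain. At 70× in a haploid, a false call requires most reads to agree on the wrong base, which random sequencing error will almost never achieve. Mismapping can do it, but mainly in the repeats, collapsed duplications and indel flanks that you have masked.

The error that need not cancel is reference bias. Every strain is mapped to the same genome, but more divergent strains may lose more reads, and requiring calls in all strains preferentially discards variable regions. At your divergence, however, a 250-base read carries less than one true mismatch on average, well within Stampy's tolerance. Exceptionally divergent or absent segments will mostly drop out of both the difference count and the denominator. That limits extrapolation to the whole genome, but hardly affects the estimate for the sites you kept. Hiding a tenth of the real differences there would require thousands of confident, wrong reference calls per pair, which is implausible at this depth.

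Your two numbers also fit together. For 32 strains, 100,000 SNPs gives a Watterson estimate of roughly 2.3 to 2.5 per thousand. Abundant private errors would push this above the pairwise figure, whereas yours is a little below it, as population structure could readily produce.

You can take about 0.003 per site as a sound estimate of nucleotide diversity among these strains in the retained regions. Some errors will remain, but they are very unlikely to change it at that precision. Report it with the number of retained sites and the masking criteria.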